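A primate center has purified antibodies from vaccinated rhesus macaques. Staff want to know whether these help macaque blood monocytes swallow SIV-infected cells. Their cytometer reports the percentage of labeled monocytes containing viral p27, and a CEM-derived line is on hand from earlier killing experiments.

Reusing the killing assay's line is customary, but overlooks whether monocytes can enclose it. If a fraction B of monocytes binds infected cells through antibody, and a fraction E of those finishes engulfing, then test minus irrelevant control ≈ B × E. Oversized targets probably make E nearly zero, hiding any B.

Therefore, default to activated primary macaque CD4+ T cells, which are smaller. About 10–40% infected should suffice. This reasoning comes from human cells, where laboratories disagree, so check both targets with a known active antibody.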